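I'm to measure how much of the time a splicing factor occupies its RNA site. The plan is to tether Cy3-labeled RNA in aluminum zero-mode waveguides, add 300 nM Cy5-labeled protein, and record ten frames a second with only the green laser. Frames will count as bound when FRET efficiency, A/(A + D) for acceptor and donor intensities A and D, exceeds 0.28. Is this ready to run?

The molecule I'm detecting will meet far more wall than target, and the plan treats that wall as inert. Surfaces offer many weak contacts, which together can rival a specific site, and whatever they hold gets counted. I remember this from receptor pull-downs, where the growth factor FGF1 can cling to the beads themselves and make a defective receptor look functional.

My bead is the waveguide. I wouldn't have guessed that the green laser could reveal protein stuck there, but it is known to add acceptor signal even under donor-only excitation. Stray signal of about 0.4 times the unbound donor intensity would reach my cutoff. I'd invent events, merge real ones and overestimate occupancy.

So the analysis needs changing. Sticking leaves the donor alone, whereas binding dims it, and I should require that dimming. After correcting background and bleed-through and removing donor blinks and bleaching, I'll take each trace's unbound donor level, D0, as the median of its upper plateau. Then I'll calculate A × (D − D0)² for every frame, which stays near zero unless the donor moves. Each trace will get its own threshold, in the gap between that baseline and events where the two channels step in opposite directions.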